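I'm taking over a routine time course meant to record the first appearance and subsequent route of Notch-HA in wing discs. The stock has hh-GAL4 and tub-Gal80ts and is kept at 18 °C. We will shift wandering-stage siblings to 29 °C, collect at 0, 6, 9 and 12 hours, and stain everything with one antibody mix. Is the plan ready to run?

Staining variation between samples would be most people's worry, but the shared mix takes care of that.

What bothers me is the empty stretch before the first induced sample. It seems chosen by working backwards from when the signal gets strong. An onset can't be located that way: if some cells get going ahead of the rest, the beginning passes unobserved.

For us, six hours would be recorded as first appearance, overstating the delay at least threefold. The oldest Notch would already have travelled, so we'd lose its route as well.

In this system a two-hour release already gives single positive cells among unlabelled neighbours, probably through unequal timing of escape from Gal80ts. Their Notch hasn't yet left the perinuclear endoplasmic reticulum.

So the plan needs changing. I'll fix a group at two hours, with another at one hour to help bracket the onset. I'll scan the posterior compartment at high magnification, from apical to basal, using the anterior for background and Calnexin to identify the puncta. For the route, I'll move other two-hour larvae back to 18 °C and check isolated cells with markers for Golgi after one hour, apical membrane after two, and endosomes after four.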